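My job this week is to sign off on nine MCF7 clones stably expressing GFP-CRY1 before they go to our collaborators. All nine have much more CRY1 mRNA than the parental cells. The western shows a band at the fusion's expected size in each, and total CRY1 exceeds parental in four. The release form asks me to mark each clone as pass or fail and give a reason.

Am I entitled to fail the other five? I don't think so. CRY1 shuts down CLOCK-BMAL1, which means less transcription of native CRY1 and less PER to protect whatever CRY1 is made. Plenty of message with a modest or even subparental protein total is compatible with a transgene doing its job. Nor have the four strong lanes demonstrated any function yet.

The missing measurement is target repression. I will run DBP qPCR on all nine, using replicate cultures grown just like the controls, and compute 2^(−ΔΔCt) with a reference outside glycolysis. A pass will mean full-length fusion protein plus a consistent DBP decrease larger than the noise among controls. I will also look for a thinner endogenous CRY1 band, lower PER1 and PER2, and higher BMAL1.

The high mRNA argues against silencing, though I should check whether GFP interferes with antibody recognition. There is no established size for this sort of protein drop, and clonal quirks could contribute, so I want agreement between independent clones. For those that pass, I will write "increased CRY1 activity" on the form.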